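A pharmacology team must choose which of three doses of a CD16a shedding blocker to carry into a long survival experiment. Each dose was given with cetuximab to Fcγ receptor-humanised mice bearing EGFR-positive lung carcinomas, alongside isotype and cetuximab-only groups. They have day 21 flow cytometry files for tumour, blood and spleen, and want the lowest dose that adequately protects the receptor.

At steady state, synthesis balances removal, so surface CD16a ≈ synthesis / (shedding rate constant + internalisation rate constant). Blocking shedding raises this reliably only if the other terms hold still. Within tumours they probably shift, so an effective dose can show lower CD16a and be wrongly discarded.

Rank doses using blood NK cells, where cetuximab causes a preventable loss. From mean CD16a-positive percentages, calculate:

Rescue = (combination − cetuximab) / (isotype − cetuximab).

Choose the lowest dose on the rescue plateau. Supporting evidence is narrow, so first confirm that your denominator is clearly positive.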